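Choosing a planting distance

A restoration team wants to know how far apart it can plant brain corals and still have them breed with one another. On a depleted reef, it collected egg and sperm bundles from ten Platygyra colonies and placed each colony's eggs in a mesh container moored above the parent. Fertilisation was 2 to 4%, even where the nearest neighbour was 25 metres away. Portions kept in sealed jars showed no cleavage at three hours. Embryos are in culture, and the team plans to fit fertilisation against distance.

These eggs were collected in bundles, so they had already met their parent's sperm. Platygyra can self, and a few percent fertilisation could arise with no outside sperm at all. A curve fitted to those values might recommend a spacing at which colonies never cross.

Subtracting the jars does not solve this. Colonies may differ in self-compatibility, and selfing can begin hours late, after controls have been scored. Evidence for that delay is thin, so check it locally. Only offspring genotypes establish the sperm source.

1. Keep families separate. Sample tissue from every donor and nearby gravid colony, and record spawning nights and times to identify plausible mates.
2. Pair each container with a sealed control from the same colony, and keep washed, sperm-free eggs to test for parthenogenesis.
3. Record cleavage stages at three and six hours. First cleavage takes one to two hours, so two-cell embryos at six hours indicate late fertilisation, which suggests selfing if the eggs were already isolated.
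4. Isolate embryos by the four-cell stage, before they fragment easily. Rear them for about 36 hours, then genotype larvae and adults at several hundred filtered SNPs.
5. Assign paternity with the mother included as a candidate father, allowing for genotyping error and unsampled fathers. Compare CERVUS with COLONY and validate on known crosses.
6. Confirm that selfed larvae carry only maternal alleles and retain about half the mother's heterozygous loci. Clones retain nearly all, and outcrossed larvae carry non-maternal alleles. Sperm-triggered meiotic parthenogenesis remains hard to exclude.
7. Multiply total fertilisation by the outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with few mothers.

Fit the distance curve to outcrossed fertilisation. Without genotypes, the totals are upper bounds that could be entirely selfing, and they cannot justify planting 25 metres apart.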